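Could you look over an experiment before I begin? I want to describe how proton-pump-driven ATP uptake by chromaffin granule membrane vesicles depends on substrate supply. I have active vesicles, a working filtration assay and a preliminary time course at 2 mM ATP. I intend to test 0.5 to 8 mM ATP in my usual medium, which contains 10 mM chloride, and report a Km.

Give each ATP concentration its own chloride titration. Chloride first stimulates and then suppresses uptake, and the turning point advances as ATP increases. Your medium probably supplies too much for the lowest ATP and may supply too little for the highest, so your Km would hold only at 10 mM chloride.

1. Maintain ATP with creatine phosphate and creatine kinase, and provide magnesium as acetate. Keep out phosphoenolpyruvate, which inhibits at micromolar levels, and sulfate and phosphate, which inhibit at a few millimolar.

2. Cross your ATP series with 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM total chloride, making up the salt with gluconate.

3. Deduct paired concanamycin blanks, since over a third of the signal may be independent of the pump.

4. Regress the best chloride concentration linearly on ATP, and use that line only within the tested range. Report peak uptake alongside your fixed-medium curve.

5. Monitor potential with oxonol V. Expect it to decline far too little to account for the loss of transport at high chloride.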